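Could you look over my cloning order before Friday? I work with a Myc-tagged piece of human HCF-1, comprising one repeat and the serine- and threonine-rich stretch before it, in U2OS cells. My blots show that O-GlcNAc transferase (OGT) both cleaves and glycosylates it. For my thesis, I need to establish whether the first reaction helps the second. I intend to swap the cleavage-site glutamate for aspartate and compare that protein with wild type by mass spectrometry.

Change your main control before ordering. The native glutamate weakens binding to OGT loaded with UDP-GlcNAc. Replace it and OGT still docks, holds tighter and cannot cut. Even aspartate lowers upstream glycosylation, probably by tying up the enzyme, so cleavage would appear helpful whether or not it is.

1. Order a docking mutant as your main uncleavable protein. Retain glutamate 10 of the repeat and convert threonines 17, 19, 21 and 22 to alanine. OGT can still reach the upstream stretch, which recruits it separately.

2. Order a complete repeat deletion as confirmation. Keep the aspartate version only to examine trapping.

3. Before submitting the order, check tryptic coverage. Your stretch may need added lysines to give usable peptides. If so, put them in every construct and verify that they leave cleavage and overall glycosylation unchanged.

4. Blot to confirm that the mutants stay intact, then compare OGT binding with UDP-GlcNAc present. Using UDP or no cofactor hides the glutamate mutant's tighter grip.

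5. Run LC-MS/MS on each mutant and, separately, on the wild-type precursor and product. For one shared upstream peptide, divide each glycoform's signal by the total for all forms, including the unmodified peptide.

6. Read the distributions together. If the docking mutant, deletion, precursor and product agree, cleavage matters little. A drop in the aspartate version alone is a mutation artifact. If both the docking mutant and deletion shift, either lost cleavage or lost recruitment could be responsible.

Budget for independent transfections. Support for this artifact comes mainly from one peptide in overexpressed fragments, with little replication, so measure its size against your own scatter. In your thesis, describe cellular trapping as a likely explanation, since the tighter binding has been shown only in vitro.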